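An unbroken layer of host cells after a week seems to say that atovaquone has killed every Toxoplasma parasite in the well. Yet parasites with faulty mitochondrial DNA repair can survive the drug while growing too slowly to clear visible patches until about day twelve.

A flat recording from a frog oocyte invites the same mistake. Three days after its RNA is injected, the channel polycystin-2 appears not to conduct. Current emerges at about a week, perhaps because the protein is slow to gather at the surface. Each assay reports inability when its subject has simply outlasted the observer's patience.

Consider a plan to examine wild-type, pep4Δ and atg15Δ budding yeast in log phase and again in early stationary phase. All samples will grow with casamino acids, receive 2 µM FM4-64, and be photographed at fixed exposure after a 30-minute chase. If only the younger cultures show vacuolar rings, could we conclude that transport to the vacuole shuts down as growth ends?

The ring corresponds to the cleared patch or the current, and the younger cultures have set the time allowed for it. Older cells that deliver dye slowly would look just like cells that cannot deliver it, so a slowdown would be exaggerated into a shutdown.

Transport does continue in early stationary phase, but wild type needs a chase of about 3 hours. The two mutants are slower yet, often retaining surface and punctate signal at that time. The evidence is qualitative and the cause unknown, so determine the chase strain by strain. Using spent medium, score rings at 3, 4 and 5 hours against transmitted light images, timing the pulses to keep culture age equal. Take the shortest chase that reliably marks the vacuole, and report any fraction that stays incompletely labelled.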